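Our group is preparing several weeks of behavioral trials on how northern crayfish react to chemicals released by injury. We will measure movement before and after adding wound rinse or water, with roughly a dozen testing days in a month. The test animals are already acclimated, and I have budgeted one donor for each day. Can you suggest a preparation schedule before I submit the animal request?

Make one pooled batch at the outset and freeze it immediately in daily aliquots at −20°C. It remains active for roughly a month, whereas daily donors would quadruple your request and change the stimulus every session. Three donors provide 300 mL of filtered cut-site rinse. Diluted tenfold after thawing, that makes 150 doses of 20 mL for 10 L tanks, with a margin, since even hundredfold dilution generally works. Discard thawed cue after 3.5 hours. Experience elsewhere is mixed, so test your stock against water controls from the first week to the last.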